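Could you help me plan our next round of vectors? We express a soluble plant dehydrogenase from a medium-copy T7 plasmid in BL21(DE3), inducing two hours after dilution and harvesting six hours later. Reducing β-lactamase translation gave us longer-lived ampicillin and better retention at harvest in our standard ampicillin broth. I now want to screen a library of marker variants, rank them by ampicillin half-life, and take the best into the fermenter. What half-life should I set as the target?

Hold off on a target until you know that drug survival causes the gain. Weakening the marker can improve retention just as much without ampicillin, probably by reducing burden. Your screen could therefore rank a side effect.

First grow your two existing constructs with and without ampicillin, both induced and uninduced. Plate at induction, three hours, harvest and overnight. Divide selective counts by plain counts, using a dose that kills the host but recovers all carriers, perhaps 20 µg/mL. Then compare the new-minus-original gain between the two media. Also measure directly how long the drug stays inhibitory, since it may cover little of your production period.

If the gain is similar without drug, drop the half-life target. Rank variants by retention at harvest in induced, antibiotic-free cultures, requiring enough resistance to select transformants. Burden would remain an inference, but this ranking does not depend on proving it.

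If the gain shrinks, screen retention with ampicillin and include measured time above the host's minimum inhibitory concentration. Either way, check dehydrogenase yield before scaling up.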